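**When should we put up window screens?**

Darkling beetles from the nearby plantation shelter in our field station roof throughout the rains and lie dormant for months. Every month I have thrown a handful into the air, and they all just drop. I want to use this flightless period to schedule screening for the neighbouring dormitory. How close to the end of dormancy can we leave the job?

**Best answer**

Don't schedule anything around a flightless period yet. Dormant darkling beetles can ignore being thrown while remaining able to fly, so your records could look the same whether or not they can take off. Yours shelter from rain, and that urge to escape wetness can persist in dormancy. Use it to retest them.

Stand an earthen tile in a plastic tray and half cover it with water. Its exposed surface should be wet, surrounded by water and clear of the walls, so that nothing can walk away. Put about 20 randomly collected beetles on it. Count those that fly off out of the total, listing any that enter the water separately. Time some preliminary takeoffs, fix a cutoff well beyond the slowest, and repeat monthly until after arousal.

If dormant beetles fly, have the screens up during dormancy too, although takeoff alone won't tell you how far they travel. If none fly, check the arrangement with active beetles and try another escape stimulus. Support for this test is limited to one species, and it may miss some fliers.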